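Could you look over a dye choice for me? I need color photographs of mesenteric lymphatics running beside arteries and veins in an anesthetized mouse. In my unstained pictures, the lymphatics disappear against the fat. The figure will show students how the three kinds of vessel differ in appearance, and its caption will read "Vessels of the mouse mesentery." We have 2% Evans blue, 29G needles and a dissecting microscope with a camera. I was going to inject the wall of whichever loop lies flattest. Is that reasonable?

Yes, go ahead with the Evans blue. It causes trouble when someone needs to assign a short intestinal segment to its node, because at 2% it spreads along the gut, lymphatics and nodes. That job calls for Chinese calligraphy ink, which stays local and drains within seconds, whereas India ink and graphite stay local without visibly draining. Your figure, however, shows what the vessels look like in any convenient loop. It makes no claim about which segment feeds which node, so extra filled vessels simply give you more to photograph.

Here is how I would proceed.

1. Confirm surgical anesthesia under your approved protocol and keep the mouse warm. Lay a loop on gauze moistened with warm saline, and fan out its mesentery without stretching it.
2. Find a field with an artery, a vein and relatively little fat. Set the focus, exposure and white balance, and take an unstained picture.
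3. Start recording before you inject so that you catch the vessels filling.
4. Hold the needle horizontal with its bevel up, enter just beneath the serosa, and give about 10 µl to start with. Look for a small blister, which shows that you are outside the lumen.
5. Blot any leakage as you withdraw, since dye on the surface will spoil the contrast.
6. Watch for blue channels over the next few minutes. Take pictures as they fill, and keep the tissue moist throughout.
7. If nothing fills and there was no blister, try a shallower injection in another loop. If the blister was good, check that the mesentery is not twisted or compressed.

Choose the frame in which all three vessel types are clearest, and state the dye and its concentration in the legend. You have no need to buy another tracer.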